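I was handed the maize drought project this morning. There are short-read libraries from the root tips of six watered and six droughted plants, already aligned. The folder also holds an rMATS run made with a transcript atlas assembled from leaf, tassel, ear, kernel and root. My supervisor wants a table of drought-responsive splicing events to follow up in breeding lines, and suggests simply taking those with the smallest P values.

That atlas will include isoforms my roots never make, and rMATS turns them into candidate events. The same reads can then yield more hits, both genuine and structurally false, and some false ones can survive tiny P values.

I'll rerun these alignments with isoforms supported under either watering regime, then flag atlas-only hits by coordinates, allowing reversed path labels. I won't discard them wholesale. For each hit, I'll pool treatments and check both paths for split reads at every defining junction, since summed counts can conceal an empty one. I'll record each run's unsupported share and, as this screen is unproven, check my favourites by RT-PCR.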